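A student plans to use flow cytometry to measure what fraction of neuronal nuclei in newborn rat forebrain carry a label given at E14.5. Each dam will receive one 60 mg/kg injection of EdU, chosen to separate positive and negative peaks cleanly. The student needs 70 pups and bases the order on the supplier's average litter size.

Why might the student run short of pups?

The supplier's figure describes untreated pregnancies. One EdU injection exceeding roughly 25 mg/kg can reduce births, whichever instrument later reads the label.

What should change before more dams are added?

The dose should fall to 25 mg/kg. Click detection is sensitive enough to reveal neurons at 10 to 25 mg/kg, a range that barely affects litter size.

How can the student check that choice?

Because the threshold is inexact, the student should compare the first litters with untreated ones and confirm peak separation on the cytometer before completing the order.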